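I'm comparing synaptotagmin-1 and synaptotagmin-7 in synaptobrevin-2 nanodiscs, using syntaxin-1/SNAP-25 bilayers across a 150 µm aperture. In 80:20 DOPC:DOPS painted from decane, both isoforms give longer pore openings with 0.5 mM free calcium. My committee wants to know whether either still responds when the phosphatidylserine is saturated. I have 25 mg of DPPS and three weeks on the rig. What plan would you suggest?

Keep that DPPS out of your painting stock, because it will not dissolve adequately in decane. A calcium response could then come from a membrane with an unknown shortfall of DPPS.

Instead, suspend 9.4 mg DOPC and 2.3 mg DPPS in 0.5 mL water. Blend 5 µL with 1 µL of t-SNARE liposomes, cover the aperture with it, and lay the cup in a vacuum desiccator for 60 minutes. Once it is dry, mount it and fill trans with 25 mM HEPES, 10 mM KCl, pH 7.4. Push firmly on the cup's top to force buffer through the lipid plug. Fill cis with 25 mM HEPES, 100 mM KCl, and close the hole with a fine brush wetted with pure decane. Replace the cis buffer, then verify capacitance and a quiet baseline before adding nanodiscs.

Reserve time to redo DOPS by this route. In DPPS, expect synaptotagmin-1 to lose its calcium response while synaptotagmin-7 openings lengthen roughly tenfold. The supporting evidence is limited and functional, so check both isoforms across independent membranes.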